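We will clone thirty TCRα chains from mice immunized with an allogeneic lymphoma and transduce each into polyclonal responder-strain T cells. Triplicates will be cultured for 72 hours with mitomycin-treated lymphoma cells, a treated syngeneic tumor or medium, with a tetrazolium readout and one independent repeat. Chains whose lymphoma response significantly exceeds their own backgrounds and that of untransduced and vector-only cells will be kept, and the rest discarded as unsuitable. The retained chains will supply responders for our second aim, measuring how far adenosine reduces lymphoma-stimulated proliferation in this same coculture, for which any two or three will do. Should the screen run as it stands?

My first concern is that polyclonal T cells already respond to an allogeneic lymphoma, so a response alone says little about the introduced chain. But you require it to exceed both untransduced and vector-only cells, which covers native alloreactivity and the effects of transduction. The syngeneic tumor and medium wells should also expose a chain that simply raises growth or metabolism generally.

Next, mitomycin-treated cells still reduce tetrazolium, and the two tumors may contribute different amounts. However, the vector-only comparison contains the same lymphoma cells, so that contribution should not make one chain look positive. A strongly cytotoxic population could kill the stimulators and lower the total signal, but that would cost you a hit rather than create one.

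Other good chains could be missed too. Each introduced α chain has to pair with endogenous β chains, and only some pairings will recognize the lymphoma, while expression will vary between constructs. That would matter if you were estimating how many chains are tumor-reactive or claiming that the rejects lack specificity. You only need two or three that give a measurable response in this very coculture, so a chain that fails here really is unsuitable for your purpose. Thirty comparisons could produce a chance winner, but the multiple required contrasts and the independent repeat make that a small risk.

Finally, I wondered whether choosing strong responders would bias the adenosine result. You will be comparing the same responders with and without adenosine in fresh cultures, so a lucky screening value will not carry into that estimate, and your aim concerns this system rather than the whole repertoire.

I see nothing likely to defeat the screen. Run it as it stands and take forward the two or three chains that respond most clearly in both runs.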